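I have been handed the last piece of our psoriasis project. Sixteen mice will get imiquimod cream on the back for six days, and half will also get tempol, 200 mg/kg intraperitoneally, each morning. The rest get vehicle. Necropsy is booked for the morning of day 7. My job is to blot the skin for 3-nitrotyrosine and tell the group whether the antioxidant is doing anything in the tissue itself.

If I simply blotted that skin, I could wrongly call tempol inactive. It would be collected a day after the last dose, when nitrotyrosine is back at diseased levels even if the lesions have improved. The signal drops within half an hour of an injection, so that is when I need tissue. On day 7 I will measure thickness, give one more dose of tempol or vehicle, and euthanize each mouse 30 minutes later, freezing its skin immediately. I will stagger the injections to keep that interval equal and report it with the result.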